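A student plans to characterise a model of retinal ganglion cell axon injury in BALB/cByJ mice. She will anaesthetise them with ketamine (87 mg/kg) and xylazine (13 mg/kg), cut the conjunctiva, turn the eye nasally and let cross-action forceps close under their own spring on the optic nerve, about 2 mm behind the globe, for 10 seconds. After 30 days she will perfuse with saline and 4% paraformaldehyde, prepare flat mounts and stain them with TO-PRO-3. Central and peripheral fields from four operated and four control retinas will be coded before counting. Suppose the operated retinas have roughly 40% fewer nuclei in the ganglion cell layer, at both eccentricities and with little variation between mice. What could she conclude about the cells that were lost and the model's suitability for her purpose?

The first thing to work out is what her 40% is a fraction of. TO-PRO-3 stains every nucleus, and ganglion cells make up only roughly 40 to 50% of the cells in the mouse ganglion cell layer. Most of the rest are displaced amacrine cells, which have no axon in the nerve and largely survive a crush. An effective crush kills roughly 80 to 90% of ganglion cells within a month, predicting a total loss of about 30 to 45%. Her result fits that well, and is near the ceiling because few ganglion cells remain to die.

You might wonder whether the forceps also interrupt the retinal blood supply. In mice, the artery enters the nerve close to the globe, so a crush 2 mm back should spare it. Even complete occlusion for 10 seconds is far short of the tens of minutes needed for ischaemic death. Lasting vessel damage would be required in all four eyes, and that would tend to kill amacrine cells too, giving larger or more variable losses. It is an unlikely explanation here.

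She can reasonably conclude that the model produces reproducible, retina-wide loss consistent with severe axon injury, and that it suits her purpose. The missing cells are most likely ganglion cells, representing the large majority of that population. She should report the measurement as 40% fewer ganglion cell layer nuclei, since their identity is inferred. RBPMS staining would confirm it and give the actual ganglion cell survival.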